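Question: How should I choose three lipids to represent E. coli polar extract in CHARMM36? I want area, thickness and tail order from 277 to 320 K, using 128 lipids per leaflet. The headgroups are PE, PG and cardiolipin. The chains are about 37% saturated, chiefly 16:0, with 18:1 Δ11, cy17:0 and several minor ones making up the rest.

Best answer: You are asking a few components to pack like many. Whenever a blend is cut down to its leading ingredients, the balance between classes can drift, and the survivors may fit together too well, probably because the odd shapes that interrupted them are gone.

The obvious picks here all have 16:0 at sn-1, which forces 50% saturation. Correct that, and you still lack the minor chains' assorted lengths and kink positions. Expect any error to run toward small area and excess thickness, perhaps with a cold transition that the full mixture lacks.

Since the dominant native chains can give too much order, make two adjustments. Group every measured chain as saturated, unsaturated or cyclopropanated, and match those fractions along with the headgroups, counting four chains per cardiolipin. Accept a lipid with two kinked chains if necessary. Then replace Δ11 with non-native oleoyl, 18:1 Δ9, because a kink nearer mid-chain disturbs packing more.

Try 72% POPE, 23% PG bearing two cy17:0 cis-9,10 chains, and 5% cardiolipin bearing one cy17:0, two 16:0 and one oleoyl. That is 39% saturated.

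Not every lab finds the same, so compare it with a full-composition simulation across your range, using microsecond replicates at the bottom. Area, thickness and trans dihedral fraction should agree in both value and temperature slope.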